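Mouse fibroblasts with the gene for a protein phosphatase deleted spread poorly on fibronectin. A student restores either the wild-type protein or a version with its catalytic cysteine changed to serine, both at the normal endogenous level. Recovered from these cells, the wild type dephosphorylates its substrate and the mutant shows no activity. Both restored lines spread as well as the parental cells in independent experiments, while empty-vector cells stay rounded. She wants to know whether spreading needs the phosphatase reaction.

Start with the direction of the result: the inactive protein rescued. What follows can be derived from how a rescue comes about.

A restored protein rescues only if it supplies everything the phenotype needs from it, which may include catalysis, a particular shape, or contacts with partners. An active-site substitution removes catalysis and may also disturb the other two. Failure therefore has several possible causes. Separating them would take variants disabled by other routes, such as a single activator-contact substitution in another domain.

Success has no such ambiguity. Whatever this substitution disturbed, enough remained for normal spreading, so there is no failure that hidden structural damage could explain.

The remaining question is whether activity came from somewhere else. The gene is deleted, so no endogenous enzyme remains. The mutant lacks its catalytic nucleophile and was inactive when recovered from these very cells.

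The ordinary comparison is enough. Plot spread area for parental, empty-vector, wild-type and mutant cells, using independent experiments as replicates, and report that this enzyme's phosphatase activity is dispensable for spreading under these conditions.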